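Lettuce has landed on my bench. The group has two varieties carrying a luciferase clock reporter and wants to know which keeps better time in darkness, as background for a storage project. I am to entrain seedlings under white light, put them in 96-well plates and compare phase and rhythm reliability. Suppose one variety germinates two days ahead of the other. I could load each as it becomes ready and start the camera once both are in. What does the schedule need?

Loading each when ready would give the faster variety two more light/dark cycles in the wells, and make it two days older at recording. In Arabidopsis on 3% sucrose with DMSO, one to three such cycles progressively weaken the rhythms later recorded in darkness and delay them by roughly an hour each. Whether lettuce does the same is unsettled, so I'll treat the wait as a variable to control. Otherwise I could call the faster variety a poor timekeeper because of my own calendar.

The cause could be age or the wells themselves, so loading on the same day is only half the job. I need to match both, which costs me no more than a second sowing date.

1. I'll sow the slower variety two days earlier so that both germinate together, and count age from germination.

2. I'll entrain both on growth plates. My starting conditions, borrowed from Arabidopsis, are 12 h light/12 h dark, 100 μmol m^-2 s^-1 white light and 22°C.

3. I'll fix one transfer age for every replicate. Arabidopsis goes in at six days, but I'll choose an age at which lettuce still fits the wells.

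4. In the second half of that day, I'll move both varieties into wells containing the same 3% sucrose agar and luciferin, mixing their positions across the plate.

5. I'll start recording at that dusk, in darkness at 21°C. This is the step to arrange everything else around.

6. I'll estimate period, phase and relative amplitude error (RAE) by FFT-NLLS. Higher RAE means a less reliable rhythm. Failed fits get an RAE of 1, because leaving them out would favour whichever variety loses more weak seedlings.

7. For each variety, I'll report the mean RAE of all seedlings, the fitted-only mean and the percentage of failures.

Today I'll reserve the camera for the evening of transfer and count back from it to my two sowing dates.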